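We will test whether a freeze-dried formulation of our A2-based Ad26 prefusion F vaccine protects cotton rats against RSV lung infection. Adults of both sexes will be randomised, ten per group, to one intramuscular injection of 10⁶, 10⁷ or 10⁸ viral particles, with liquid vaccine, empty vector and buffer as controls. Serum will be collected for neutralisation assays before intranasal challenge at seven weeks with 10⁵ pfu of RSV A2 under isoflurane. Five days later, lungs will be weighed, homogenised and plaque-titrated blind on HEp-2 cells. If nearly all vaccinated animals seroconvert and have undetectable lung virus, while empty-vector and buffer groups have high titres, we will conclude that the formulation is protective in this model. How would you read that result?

An empty plaque well can mean that virus never grew in the lung, or that it grew and was lost before counting, so it helps to consider each place it could disappear.

Failed delivery or decay during handling would be plausible, since RSV is labile. However, either would also lower titres in the empty-vector and buffer groups, and your predicted result has those high. Intranasal dosing under isoflurane should reach the lower airways, and day five is close to peak replication in cotton rats. Leftover inoculum is unlikely to explain high control titres that late.

A loss specific to vaccinated animals deserves more thought. Homogenisation mixes virus with antibody from residual blood, which could neutralise it in the tube and exaggerate the reduction. However, that antibody is substantially diluted in the homogenate, and animals with enough to erase several logs of infectivity would very probably have restricted replication in life too. This could hide a little residual virus, so undetectable should mean below the assay's limit, but it is unlikely to create the whole effect.

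Nonspecific antiviral activity from the adenovirus should have faded by seven weeks, and the empty vector tests for it. Immunity to cell-culture contaminants shared with the challenge stock is also an unlikely explanation, because that vector should carry similar impurities. Freeze-drying could reduce infectivity without changing particle counts, and complete protection at every dose would conceal this. That would matter for claiming equivalence to liquid vaccine, but you are only claiming protection. Likewise, the matched A2 challenge and lung endpoint leave breadth, nasal protection and pathology open without undermining your question.

I would go ahead as planned and read that result as good evidence that the freeze-dried formulation protects cotton rats against lung infection with RSV A2 at seven weeks. I am fairly confident the risk of a misleading conclusion is low.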